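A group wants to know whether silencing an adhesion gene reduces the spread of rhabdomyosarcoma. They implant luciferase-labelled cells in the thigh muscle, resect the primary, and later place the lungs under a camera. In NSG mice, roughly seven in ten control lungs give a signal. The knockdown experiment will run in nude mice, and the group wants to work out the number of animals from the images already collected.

Start with what makes a lung score positive. It must contain tumor, which happens with probability p, and that tumor must emit enough light to be detected, which happens with conditional probability s. Ignoring false positives, the luminescent fraction is f = p × s.

Light output rises roughly with viable cell number, whereas the detection threshold is fixed. If the new host keeps deposits small, all of them may fall below that threshold. Then s approaches zero even though p is unchanged. Among N mice the expected number of glowing lungs is Nps, so neither a modest discount on f nor a larger N saves the experiment.

It follows that the primary endpoint should be histology, which can reveal much smaller deposits.

1. Pilot about ten control nudes, ideally alongside NSG mice. Resect at a matched volume, such as 0.8–1 cm³. Treat delayed surgery as a warning of small lesions, and do not count on extra follow-up to compensate.
2. Image each lung and fix it regardless of signal, since selecting bright lungs would conceal the misses.
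3. Read evenly spaced hematoxylin and eosin sections, confirming ambiguous foci with a human tumor marker. Record presence, number and size separately, because they can change separately.
4. Cut additional levels from negative lungs, and tighten the spacing if foci emerge.
5. Estimate p as histology-positive lungs divided by all lungs. Estimate s as lungs positive by both methods divided by histology-positive lungs.
6. Set a = p, choose the knockdown incidence b worth detecting, and let m = (a+b)/2. For 80% power at two-sided 5% significance, each arm needs

   n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

   If a = 0.5 and b = 0.2, that means 39 evaluable mice.

Support for this host effect comes from a single Ewing sarcoma line, results elsewhere are mixed, and slower growth is only a plausible explanation. The pilot tests whether it applies here. If s proves high in nudes, imaging remains suitable.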